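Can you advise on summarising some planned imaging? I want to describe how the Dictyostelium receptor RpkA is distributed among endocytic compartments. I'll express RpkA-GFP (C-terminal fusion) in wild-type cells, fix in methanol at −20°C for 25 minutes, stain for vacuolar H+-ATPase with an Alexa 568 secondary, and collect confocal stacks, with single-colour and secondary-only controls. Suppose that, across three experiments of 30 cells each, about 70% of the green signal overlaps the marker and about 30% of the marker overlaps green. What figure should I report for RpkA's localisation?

I start with the denominators, because the two percentages answer different questions. The 70% tells me how much of the receptor signal lies in marker-positive structures. The 30% tells me how much of the marker lies where there is receptor. Your question is about where RpkA goes, so I want the green signal as the denominator. The asymmetry is no contradiction, since the receptor can occupy just a subset of the marked membranes.

Could the tag be choosing the location? A C-terminal GFP could mask a sorting signal, and overexpression could saturate sorting. To overturn the reading, though, it would have to reroute much of the protein. Such fusions commonly traffic properly, and nothing here suggests trouble, such as a dominant endoplasmic reticulum pattern. I would name the construct in the result and compare dim with bright cells in the existing stacks, but I wouldn't discount the number.

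I also wonder what the marker identifies. In Dictyostelium, vacuolar H+-ATPase is abundant on the contractile vacuole as well as on acidic endosomes and lysosomes. That could readily explain much of the marker lacking green. It would change the endocytic interpretation only if much of the green lay on the contractile vacuole's bladders and tubules, which you can look for in the same images. It doesn't change the measured overlap.

So I would report that about 70% of the RpkA-GFP signal overlaps V-ATPase-positive compartments, given as a background-corrected, thresholded Manders coefficient of about 0.7, with the spread across the three experiment means. I would give the 30% separately as the reciprocal overlap, without averaging the two. I would keep the label "V-ATPase-positive", since dividing the receptor among named endocytic stages would take additional markers, such as vacuolin for post-lysosomes.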